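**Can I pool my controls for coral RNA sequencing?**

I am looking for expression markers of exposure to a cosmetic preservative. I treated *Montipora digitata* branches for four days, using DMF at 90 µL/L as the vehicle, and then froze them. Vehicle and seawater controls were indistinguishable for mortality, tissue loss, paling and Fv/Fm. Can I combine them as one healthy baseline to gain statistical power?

Keep them separate, because you have not shown that the vehicle group was healthy. At your DMF level, this species can push out its mesenterial filaments, a stress response involving the digestive tissue. The things you scored can remain unchanged well beyond the accepted 100 µL/L maximum. Pooling could put stressed animals into your baseline and make solvent responses look like preservative markers.

For the frozen samples, compare treatment with vehicle, and separately compare vehicle with seawater. Treat the markers as candidates, since this design cannot reveal whether DMF changes the response to the preservative.

Then validate them without a vehicle. Mix excess preservative with seawater in a glass bottle, stirring for 48 h or longer at exposure temperature. Rest it for at least an hour, draw off the middle 80% with a glass pipette, and make analytically checked dilutions.

If that is impractical, cut DMF to around 6 µL/L or lower and examine both control groups for ejected filaments under a stereomicroscope before freezing. The threshold is poorly known and untreated corals occasionally eject too, so compare frequencies in your own stock.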